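A guide RNA just seventeen nucleotides long can look useless with a Cas9 that cuts both DNA strands, yet work in a pair with a version that nicks only one. Possibly the first test requires a cutting domain that nicking never uses. A screen can demand more than the job does.

Now take a problem from microbiology.

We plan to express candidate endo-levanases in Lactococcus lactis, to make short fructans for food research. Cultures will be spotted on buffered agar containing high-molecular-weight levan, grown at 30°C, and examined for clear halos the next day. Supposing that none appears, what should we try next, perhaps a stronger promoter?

Look at what we are demanding: a visible consequence on top of the reaction. Any such addition lets a capable candidate fail. The guide had to support a double cut when a nick would do, and our enzyme has to make agar transparent when shortening chains would do. We might rebuild a strain that already works.

The gene editor needs a different assay, but we may only need to reread our plates. Endo-levanase can make levan agar cloudier. Expressing E. coli gives a broad turbid halo, whereas concentrated purified enzyme clears a centre inside a turbid rim. Perhaps intermediate fragments aggregate, though that is untested.

For Lactococcus this is a suspicion, so check before recloning. Treat either change as a candidate, melt plugs from the zones, distant agar and an empty-vector spot, and run thin-layer chromatography. An oligosaccharide ladder unique to the zones would support cleavage.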